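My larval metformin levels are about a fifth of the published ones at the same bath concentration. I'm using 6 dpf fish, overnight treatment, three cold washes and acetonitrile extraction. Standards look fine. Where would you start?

Start with recovery and ion suppression, which solvent standards won't reveal. Metformin is very polar, so it can extract poorly into neat acetonitrile and elutes with the salts on C18. Spike blank larvae before and after extraction and compare with solvent standards. For poor recovery, homogenize in 80% methanol. For suppression, try HILIC. Add metformin-d6 before extraction.

Next, compare one, three and five quick washes, with a seconds-long dip control. Long washes can lose drug, while light washing leaves bath carryover that inflates results.

Then match the published age, medium pH, units, wet or dry weight basis and exposure time, and assay the bath at both ends.

If the gap remains, collect three pools each at 1, 3 and 8 hours and overnight. Larvae this age can clear drugs, so levels may fall overnight even in a stable bath. That varies between drugs and labs, and may not apply to metformin.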